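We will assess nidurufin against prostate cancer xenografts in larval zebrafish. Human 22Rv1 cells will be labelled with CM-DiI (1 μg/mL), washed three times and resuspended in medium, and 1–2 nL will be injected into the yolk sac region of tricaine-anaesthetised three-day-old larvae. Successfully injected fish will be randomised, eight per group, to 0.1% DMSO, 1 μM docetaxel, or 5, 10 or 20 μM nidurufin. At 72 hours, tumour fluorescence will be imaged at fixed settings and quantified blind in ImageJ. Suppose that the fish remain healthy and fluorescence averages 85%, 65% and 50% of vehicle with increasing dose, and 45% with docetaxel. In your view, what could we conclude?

An injection of 1–2 nL can deliver quite different numbers of cells, so individual larvae will start with unequal tumour loads. To explain this result, however, those loads would have to fall in step with the assigned dose. The fish are randomised after successful injection, which leaves only chance to arrange that.

As a rough estimate, a 30% standard deviation in starting load gives a standard error of about 11% for a group of eight, or about 15 percentage points for a difference between groups. That could account for the drop to 85% at 5 μM. It is very unlikely to produce a halving at 20 μM together with an ordered intermediate response and the expected docetaxel effect. Injection variability therefore adds scatter without undermining the trend. Fixed imaging settings and blind quantification support the comparison, and the health of the fish argues against general toxicity as the cause.

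We could conclude that nidurufin reduces 22Rv1 xenograft burden, as measured by labelled-cell fluorescence, in a dose-dependent manner at concentrations the larvae tolerate. Plot the individual fish, test the dose trend, and give confidence intervals against vehicle. The lowest dose may not be distinguishable from vehicle on its own, while 20 μM roughly halves the signal at 72 hours, an effect similar in size to that of 1 μM docetaxel.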